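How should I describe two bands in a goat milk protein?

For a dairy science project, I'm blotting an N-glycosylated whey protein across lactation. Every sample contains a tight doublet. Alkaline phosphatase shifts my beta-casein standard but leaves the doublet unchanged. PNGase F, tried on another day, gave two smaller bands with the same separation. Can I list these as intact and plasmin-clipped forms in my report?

That label could turn a phosphate difference into proteolysis that never happened. Glycoprotein bands sometimes merge only when deglycosylation precedes phosphatase, however well the standard responds. Evidence on how widely this occurs is sparse, so test your whey directly.

Exchange it into phosphate-free buffer with protease inhibitors, denature it, counter the SDS with nonionic detergent, and apply PNGase F. Incubate half with phosphatase and cofactors, and half with buffer. One band holding both signals suggests phosphorylation. A surviving pair keeps clipping among the candidates. Until then, describe the cause as undetermined.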